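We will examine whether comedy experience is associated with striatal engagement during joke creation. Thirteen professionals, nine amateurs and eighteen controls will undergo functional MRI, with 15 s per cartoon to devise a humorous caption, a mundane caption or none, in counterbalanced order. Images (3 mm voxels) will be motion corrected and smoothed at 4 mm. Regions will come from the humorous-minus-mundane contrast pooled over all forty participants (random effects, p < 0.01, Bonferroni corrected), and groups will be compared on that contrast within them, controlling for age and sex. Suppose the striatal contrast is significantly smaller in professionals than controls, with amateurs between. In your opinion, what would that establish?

The humorous-minus-mundane contrast compares two tasks that both involve viewing a cartoon and composing a caption, so it measures the additional response associated with trying to be funny. Counterbalancing deals with order, and the group model adjusts for age and sex.

The point to think through is that the same data define the regions and test the groups. Could the controls, being most numerous, steer selection towards voxels where their own noise happens to be high? That would require noise in the pooled mean to correlate with noise in the group difference. Controls carry a weight of 18/40, but the variance of their mean is the individual variance divided by 18. Professionals carry 13/40, with the variance divided by 13. Each group mean therefore has the same covariance with the pooled mean, one fortieth of the individual variance, and these cancel in the difference. With broadly similar variability between groups, unequal numbers do not bias the comparison.

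Nor do controls dominate the anatomy of the regions. They supply 45% of the sample against about 33% for professionals, and the stringent corrected threshold selects voxels with a robust response across participants. Selection never asks whether the groups differ, so this is a sound way to define the regions.

The intermediate position of the amateurs fits a graded relationship, although that ordering alone does not mean that they differ significantly from either neighbour. Because experience was not assigned, the finding is an association, as the study intends, and could reflect either practice or who goes into comedy.

The result would establish, with the confidence appropriate to a sample of forty, that comedy experience is associated with less humour-specific striatal engagement: professionals show a smaller striatal difference between devising funny and mundane captions than controls do.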